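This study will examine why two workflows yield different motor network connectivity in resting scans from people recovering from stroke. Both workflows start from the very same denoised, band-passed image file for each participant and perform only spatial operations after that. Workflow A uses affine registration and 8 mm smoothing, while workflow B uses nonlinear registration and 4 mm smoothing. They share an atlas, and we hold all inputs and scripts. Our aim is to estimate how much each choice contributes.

The analysis will test the two documented differences directly. Comparing filter variants and spectra would come first if each workflow had supplied its own "filtered" data, because one label could conceal a step that never ran. Our workflows branch after all temporal processing, so they inherit identical filtering and no such mismatch can separate them.

We will process every participant under all four combinations of registration and smoothing. The outcome will be the mean of z = arctanh(r) across motor network edges, with region definitions held constant.

The smoothing effect will be the within-participant difference between 8 mm and 4 mm, averaged over registration methods. The registration effect will be the difference between affine and nonlinear registration, averaged over kernels. These two effects sum to the gap between A and B. We will also estimate their interaction, to show whether smoothing matters more under one registration method.

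Each estimate will be reported with a 95% confidence interval. We will name a leading contributor only if the uncertainty supports that ordering.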